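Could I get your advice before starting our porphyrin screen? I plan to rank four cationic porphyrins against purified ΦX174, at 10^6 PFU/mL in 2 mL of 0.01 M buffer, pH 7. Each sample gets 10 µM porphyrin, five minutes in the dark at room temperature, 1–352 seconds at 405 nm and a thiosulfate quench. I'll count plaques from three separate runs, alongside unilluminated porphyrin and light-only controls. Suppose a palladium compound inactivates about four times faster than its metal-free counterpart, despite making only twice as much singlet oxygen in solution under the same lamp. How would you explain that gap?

A solution assay measures singlet oxygen averaged over the whole sample, whereas a phage responds to what reaches its capsid and genome. In water, singlet oxygen lasts a few microseconds and travels roughly 100–200 nm, so a porphyrin on the virion contributes far more than one free in solution. With so few phage, virtually all your porphyrin is free, and the solution measurement says little about the bound fraction. Palladium promotes triplet formation and shifts the Soret band towards 405 nm, but those benefits for free dye are already included in your twofold figure under the same lamp.

I did consider whether five minutes is too short for binding. To explain the gap, the metal-free compound would have to reach only about half the relative loading of the palladium one through slowness alone. At 10 µM, each virion encounters porphyrin very roughly a hundred thousand times a second or more, so electrostatic surface binding should settle well within that time. Penetration of the capsid could be slower, but two compounds of similar size and charge should behave much alike. Dark toxicity from the palladium compound is another possibility, but it would have to rival the light-driven killing and would be obvious in your unilluminated control.

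The likeliest explanation is that greater singlet oxygen production supplies about one factor of two, while more effective action at the virion supplies the other. The palladium compound may bind in greater amounts, sit nearer a vulnerable target or retain more of its photochemical activity when bound. Direct electron transfer to protein or DNA could contribute, but the gap alone is not evidence for it. I would run the screen as planned and report the fourfold advantage as real under these conditions, with the local mechanism as a hypothesis.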